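Does a growing culture still contain what you put into it?

Under kanamycin selection, the bacterium Rhodopseudomonas palustris can multiply although most cells apparently lack the plasmid being selected. Incomplete killing possibly lets them persist, and expression of the plasmid's cargo comes out low.

In dividing T cells, integrated copies of an HIV reporter become scarcer with time, probably because cells expressing viral genes fall behind. A late count then understates integration. Both cases suggest that unburdened cells gain ground while we wait.

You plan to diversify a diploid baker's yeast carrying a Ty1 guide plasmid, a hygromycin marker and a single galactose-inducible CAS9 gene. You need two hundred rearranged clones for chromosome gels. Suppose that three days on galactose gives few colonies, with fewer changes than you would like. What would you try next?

Sustained stress selects cells that disable its source, so match the parts:

| System | Burden | Favoured cells |
|---|---|---|
| Bacterium | Plasmid | Possibly those without it |
| T cells | Viral expression | Probably those not expressing |
| Yeast | Repeated cutting | Those that lose CAS9 |

Extending to a week is unlikely to help, because most survivors no longer have CAS9. The table cannot tell you, though, that they are already altered, probably because the breaks themselves bring about the loss. Expect about three alterations per clone after either hours or days.

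Next, try two to four hours of galactose followed by glucose, which leaves over 75% alive, and screen more clones for heavily altered ones. If you stay with continuous induction, plate about a thousand times more cells than for a pulse. Either way, remove the guide plasmid and retain CAS9-negative clones.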